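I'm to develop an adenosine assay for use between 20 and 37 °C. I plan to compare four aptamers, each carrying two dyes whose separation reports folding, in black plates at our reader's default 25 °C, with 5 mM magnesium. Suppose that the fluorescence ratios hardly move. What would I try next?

I'd be giving different molecules one default, which shortchanges any whose working range lies elsewhere. Chromatin mappers meet this when fixed nuclei give weak promoter signal at the temperature chosen for unfixed ones, and improve when heated.

My default is 25 °C, so I might throw away good binders. In transistors, an aptamer's signal can die out or flip with temperature while binding survives, probably because the ligand causes a different refolding. My dyes also depend on shape, which justifies a check, though not a prediction.

I'll repeat the titrations in triplicate at 20, 25, 30 and 37 °C, with separate blanks and labelled nonspecific DNA, recording each response's sign. Calorimetry should tell me whether quiet candidates bind. I'll keep one that responds strongly in the same direction throughout.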